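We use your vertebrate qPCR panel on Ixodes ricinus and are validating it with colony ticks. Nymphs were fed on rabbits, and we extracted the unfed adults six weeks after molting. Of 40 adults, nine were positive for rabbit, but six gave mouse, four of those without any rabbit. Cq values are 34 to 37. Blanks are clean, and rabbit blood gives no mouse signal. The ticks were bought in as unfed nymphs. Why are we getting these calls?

The likeliest explanation is that the ticks fed on mice as larvae. An unfed nymph has already had one blood meal, and suppliers commonly use mice for it. Ticks digest blood inside their midgut cells, where traces can survive both molts, so an adult may show either host, both or neither. At Cq 34 to 37, only a few target copies are present and either host can drop out by chance, which would explain mouse without rabbit. How often larval DNA lasts this long is uncertain and may differ between colonies, so check it in yours. Ask the supplier what that batch was fed on, and test about 20 unfed nymphs from it if any remain. A mouse-fed history and mouse-positive nymphs would support this, although they wouldn't prove persistence into adults.

The next possibility is mouse DNA on the tick surface, from an animal room, rearing tubes or forceps, which extraction blanks would miss. Swab those items and test washes from a few intact adults. Before extraction, wash ticks in 0.5% hypochlorite for about a minute, rinse three times in DNA-free water, and use a fresh blade for each.

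The third is nonspecific amplification from tick DNA, which the rabbit blood control doesn't test. Run unfed larvae from a female that never fed on mice, pooled to match the DNA input of an adult, and sequence the mouse products from your six positives, cloning them if they are too short to read directly. Mouse sequence rules out an artifact. If the products are something else, the mouse assay needs a higher annealing temperature or a redesign.

Rerun all the extracts in triplicate, since one aliquot can miss scarce template. Accept two of three wells as a call, and confirm single-well positives by repeating or sequencing. I wouldn't tighten the Cq cutoff, as you would probably lose true rabbit calls too. Incomplete detection is normal after a molt, but with only nine of 40 positive for rabbit, check for inhibition using a spiked control.

For a clean specificity test, use ticks fed on rabbits at both stages. If the larval meal is confirmed as the source, score these six as true detections. Report hosts in field adults as larval or nymphal meals, stage unresolved, even when only one host appears.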